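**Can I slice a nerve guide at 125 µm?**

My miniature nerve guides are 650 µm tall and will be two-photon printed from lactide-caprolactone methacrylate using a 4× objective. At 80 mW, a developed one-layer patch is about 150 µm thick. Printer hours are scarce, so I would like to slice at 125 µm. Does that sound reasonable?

**Top answer**

Probably not. Patch thickness can exaggerate usable slice distance about fivefold, and overlapping slices may still buckle, shrink or wash off. Neither extra power nor slower writing is a dependable cure.

Print blocks as tall as your guide, sliced at 10–100 µm in 10 µm increments. Develop them and examine their profiles. Use the coarsest slicing that repeatedly preserves shape and intended height, then save printer hours by increasing scan speed. Expect something near 30 µm, but trust your blocks, because that estimate reflects only one resin and objective.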